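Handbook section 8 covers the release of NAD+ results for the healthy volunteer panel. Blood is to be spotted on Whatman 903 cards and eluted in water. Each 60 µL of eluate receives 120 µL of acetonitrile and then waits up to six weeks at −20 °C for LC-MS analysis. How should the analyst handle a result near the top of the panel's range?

1. Note when the solvent went in, since eluates from these cards frozen in water alone read about 1.5 to almost 3 times too high after a couple of months. Ours reach 67% acetonitrile before freezing, which prevents that increase.
2. Review the calibration, blanks and peak integration, because ordinary analytical errors can affect any sample.
3. If these pass, release the high result with the others. Our storage procedure gives no grounds for discarding it or calling the volunteer back.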